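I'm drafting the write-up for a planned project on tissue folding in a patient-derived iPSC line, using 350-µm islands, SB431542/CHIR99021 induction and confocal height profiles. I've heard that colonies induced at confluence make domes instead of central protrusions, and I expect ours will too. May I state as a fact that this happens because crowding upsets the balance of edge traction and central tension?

That sentence would pass off a proposed mechanism as settled. Protrusion probably depends on edge traction and central tension, and crowding may disturb them. What you can state firmly is that aggregate-seeded H9 colonies on 350-µm islands mostly dome when full at this induction. Inducing earlier favors protrusion whatever the reason, and is the best bet for your line. Check by seeding one suspension to reach roughly 50%, 70%, 90% and full coverage, inducing together, and scoring side views separately from markers. In the draft, write that crowding "may disrupt" those forces.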